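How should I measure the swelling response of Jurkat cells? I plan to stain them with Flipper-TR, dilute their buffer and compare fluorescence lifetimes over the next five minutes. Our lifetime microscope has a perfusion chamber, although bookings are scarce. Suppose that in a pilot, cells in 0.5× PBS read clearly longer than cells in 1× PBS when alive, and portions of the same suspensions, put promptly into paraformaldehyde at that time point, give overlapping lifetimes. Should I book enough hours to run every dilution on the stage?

The overlap between your fixed portions settles this. Insisting on live imaging wastes an opportunity when an osmotic pair separates in the same direction both live and fixed, since you can then try catching a brief response by prompt fixation. In the pilot you describe, the fixed cells lose a difference that the living cells plainly show. A flat result from fixed samples would therefore tell you nothing about their response. Book the hours, record a baseline, and dilute on the stage as planned, with a 1× PBS perfusion as your control.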